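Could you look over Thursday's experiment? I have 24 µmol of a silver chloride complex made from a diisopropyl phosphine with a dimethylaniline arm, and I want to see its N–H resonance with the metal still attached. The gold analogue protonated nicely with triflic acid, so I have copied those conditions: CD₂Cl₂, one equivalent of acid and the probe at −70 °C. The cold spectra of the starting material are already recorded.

Switch to HCl. Triflic acid is liable to precipitate AgCl and protonate your phosphorus, even cold. Extra chloride keeps the silver attached, apparently as an ammonium dichloroargentate zwitterion.

Add 6 µL of 4 M HCl in dioxane at dry ice temperature and start acquiring at −70 °C, looking for N–H around 10 ppm. Should phosphorus look featureless, try −60 °C, then −50 °C at most. A doublet under proton decoupling means silver remains. Only one ligand underpins this window, so watch for decomposition at each step.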